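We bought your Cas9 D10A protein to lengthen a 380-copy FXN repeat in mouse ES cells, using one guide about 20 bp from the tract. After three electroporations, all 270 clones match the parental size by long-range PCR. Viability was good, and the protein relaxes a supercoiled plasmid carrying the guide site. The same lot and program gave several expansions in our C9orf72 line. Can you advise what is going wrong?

The likeliest problem is that a nick is the wrong lesion for this repeat. Nicking can expand C9orf72 yet leave FXN unchanged, whereas a double-strand break beside the GAA tract occasionally adds repeats during repair. Your C9orf72 result and plasmid assay make faulty protein unlikely. I'd switch to wild-type Cas9 with your present guide. Results vary between labs, so check it on one plate before scaling up.

Next is poor guide activity at the locus. Plasmid relaxation is a forgiving test, and the chromatin around long GAA tracts can be less accessible. The same wild-type Cas9 run will test this: measure indels in the pool after three days, using an amplicon that excludes the repeat if one fits, or long reads otherwise. Efficient editing clears the guide, while little editing means you need another. Also sequence the site in your own line, in case it differs from the plasmid.

The third possibility is that PCR is missing expansions in mixed colonies, where the parental allele amplifies preferentially. Check that you can detect a longer GAA template diluted one in five into parental DNA. If you can't, reduce the cycle number, lengthen the extension, or screen by Southern blot.

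For the next attempt, electroporate two million cells with about 120 pmol wild-type Cas9 and 230 pmol guide, and run the C9orf72 line with D10A alongside as a positive control. Expect only a few percent of clones to expand, so plan on 200 to 300 in all. Sequence both flanks of any expanded clones, because cutting usually leaves small indels and sometimes larger deletions, and keep cut but unexpanded siblings as controls.

If that fails, or you need untouched flanks, vary the position, since the outcome of a nick can depend on its strand and side. Try four to six guides separately, covering both strands on both sides, as close as unique sequence allows. The human FXN repeat sits within an Alu element, so check specificity carefully. Compare the guides by small-pool PCR, and pick about 96 clones from each of the best two.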